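Sequence a mixture of twenty bacterial species and you may get hundreds of apparent types, many of them artificial hybrids. You can discard scarce sequences until the count looks right. But natural communities, unlike your mixture, are full of scarce species, and that same filter deletes them.

Now consider nucleosomes, the protein spools that package DNA. We map them by digesting exposed DNA and keeping fragments of the expected length. Fragile spools yield shorter pieces, so their positions look vacant. In both fields, a test fitted to ordinary cases concentrates its mistakes on one unusual class.

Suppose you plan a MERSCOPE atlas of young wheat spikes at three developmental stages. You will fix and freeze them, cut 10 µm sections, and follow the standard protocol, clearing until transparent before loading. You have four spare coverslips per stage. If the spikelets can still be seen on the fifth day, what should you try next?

That loading rule was fitted to animal tissue, just as those filters were fitted to abundant species and intact spools. Wheat is the unusual class, probably because its cell walls withstand protease and detergent. Enforce the rule and you could conclude that the method fails in wheat without ever running it. And whereas discarded reads can be recovered from a file, a discarded slide is gone, so the rule must change at the bench.

These sections can give good data without turning transparent. Don't digest again. Check autofluorescence, bleach for 3 hours if it is high, stain with DAPI and PolyT, and load if nuclei stand out. For later batches, record autofluorescence before and after a 3–8 hour photobleach in 70% ethanol, ahead of hybridization. Limit proteinase K to one day at 47 °C, hold without it for one to four days at 37 °C, and repeat those run-day checks.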